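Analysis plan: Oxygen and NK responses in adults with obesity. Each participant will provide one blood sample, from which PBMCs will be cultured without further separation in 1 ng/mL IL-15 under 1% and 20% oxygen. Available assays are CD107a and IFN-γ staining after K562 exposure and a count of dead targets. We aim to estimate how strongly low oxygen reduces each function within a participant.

The primary flow endpoint will be taken on day 3 as (stimulated − unstimulated percentage at 1%) / (stimulated − unstimulated percentage at 20%), with both arms reported. Cultures will remain unseparated, as NK enrichment largely removes the effect.

Day 7 will be reserved for target death, which should remain reduced. Staining that late would mislead, because CD107a converges and IFN-γ favours hypoxia, probably as proliferating controls lose cytokine production. We will therefore not pool harvests or interpret late ratios as recovery. Since this schedule is unverified in our population, a few initial samples will be stained on both days.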